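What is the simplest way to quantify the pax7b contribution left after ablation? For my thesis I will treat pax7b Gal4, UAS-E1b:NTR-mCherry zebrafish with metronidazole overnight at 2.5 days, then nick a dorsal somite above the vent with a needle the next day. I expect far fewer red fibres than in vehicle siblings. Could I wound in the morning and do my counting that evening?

A same-day count is tempting, but it will overestimate the contribution. People doing this find that fibres in ablated, wounded larvae quickly turn red and then fade, which vehicle siblings won't show. The number and duration are unknown, so follow the fibres. Take 3D stacks of the same somites at identical settings before wounding, around two hours later, and on days one and two. Give totals with and without the fading fibres, and list those separately. For your thesis result, use fibres that gained lasting red after the first few hours.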